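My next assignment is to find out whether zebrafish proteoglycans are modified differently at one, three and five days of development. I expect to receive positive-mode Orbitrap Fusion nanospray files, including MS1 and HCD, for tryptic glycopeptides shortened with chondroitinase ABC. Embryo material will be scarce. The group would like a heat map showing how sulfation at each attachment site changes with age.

Above all, I must count sulfates from precursor masses and use HCD to identify the peptides. Fragment-based counts would wash out my heat map, since HCD sheds sulfate extensively. Source loss is limited for these trimmed chains, so I needn't spend embryos on negative-mode repeats.

I'll fit precursors within 10 ppm, allowing 79.9568 Da per sulfate and subtracting any phosphate. Until I've checked source loss, beginning with whether lighter forms are minor or elute apart, I'll label the values as minimums. Then I'll plot those counts by stage for matching peptides and chain lengths.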